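When an off switch works only partly, whatever continues can seem never to have needed the switched component. In isolated retina, standard receptor blockers can let darkness signals through, probably via an incompletely blocked receptor, suggesting a separate source. In mice, an insertion disrupting Sema6a spares cells that deletion harms, probably because the gene retains some function. Both tools have visible effects, which makes them easy to trust.

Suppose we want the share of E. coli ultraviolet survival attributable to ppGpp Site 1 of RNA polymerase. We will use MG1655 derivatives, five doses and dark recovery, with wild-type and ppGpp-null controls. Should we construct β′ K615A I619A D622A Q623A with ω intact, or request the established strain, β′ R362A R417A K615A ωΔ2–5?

Match the parts before choosing.

| Accepted tool | Probable remainder | False inference |
|---|---|---|
| Retinal blockers | Receptor activity | Another pathway responds |
| Sema6a insertion | Gene function | Some cells don't need it |
| Established Site 1 allele | ppGpp binding | The site matters little |

The analogy raises the doubt, but choosing residues takes structural knowledge. The established allele dates from low-resolution models and leaves the guanine pocket largely untouched. Its mild phenotype can greatly understate the site's contribution.

Construct the first mutant. I619A removes packing against guanine, D622A and Q623A remove recognition of its edge, and K615A removes a backbone contact. Expect sensitivity approaching the null's. Before assigning a share, compare ppGpp binding in purified wild-type and mutant elongation complexes, where the mutant's should be too weak to fit.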